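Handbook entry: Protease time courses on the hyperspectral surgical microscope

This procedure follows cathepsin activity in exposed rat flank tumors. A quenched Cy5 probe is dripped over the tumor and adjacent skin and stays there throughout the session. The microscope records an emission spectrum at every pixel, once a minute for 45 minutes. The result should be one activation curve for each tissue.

1. Lock the settings, then record the untreated tissues and bare stage, because both contribute background.
2. Record skin immediately after dosing to obtain the intact probe spectrum. Quenched probe still glows, sometimes with a shifted spectrum, and a single Cy5 reference would count most of that light as activation. Tumor activates too quickly for this step.
3. Record tumor at its peak, near 30 minutes, for the activated spectrum. Tissue supplies binding and optical effects that a tube may miss.
4. Subtract the matching autofluorescence from both, so that each represents probe alone.
5. Fit every pixel as a·Activated + u·Intact + b·Tissue + s·Stage, with fixed spectra and nonnegative weights.
6. Sum a over each region, subtract its pre-probe value, and divide by treated area so that animals are comparable.
7. Verify that a stays low on skin and that an inhibitor suppresses it in tumor, since solvent can also shift spectra.

Evidence for the shift is limited. If your peak-normalized references differ no more than replicates, use one dye spectrum with baseline subtraction and an inhibitor control.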